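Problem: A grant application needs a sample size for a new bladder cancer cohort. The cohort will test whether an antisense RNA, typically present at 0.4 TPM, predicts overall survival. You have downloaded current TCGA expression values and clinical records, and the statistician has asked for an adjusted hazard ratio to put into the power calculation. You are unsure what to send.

A hazard ratio from one download could badly misjudge recruitment, because it hides dependence on read processing. At this abundance, standard quantifications may correlate as poorly as 0.4 or so. Required deaths scale with 1/(ln HR)², so halving the log hazard ratio quadruples the requirement.

Fix: Get both GDC STAR and legacy RSEM values from UCSC Xena, where they are already logged. Name the primary source before viewing survival. Retain primary tumors from patients found in both, matching aliquots where possible. Compute Spearman and Pearson correlations and the share on the same side of the median, where chance gives about half. Within these patients, convert each source to z = (x − mean)/SD and run Cox models with identical covariates.

What to send: Provide both per-SD estimates with intervals, agreement statistics, pipelines and releases, and request a sample size under each. If conclusions conflict, retain the primary estimate and describe it as processing-sensitive in the application.

Limit: Evidence for this problem is narrow, so your own comparison must show whether this RNA is affected.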